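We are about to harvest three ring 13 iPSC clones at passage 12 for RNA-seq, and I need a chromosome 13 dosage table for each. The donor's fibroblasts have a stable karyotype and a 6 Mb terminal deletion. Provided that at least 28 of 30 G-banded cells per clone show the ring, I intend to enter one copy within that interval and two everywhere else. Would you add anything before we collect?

Yes, set aside part of each harvest for DNA and build the tables from that. Passing your 28-of-30 threshold is compatible with large new deletions or gains on chromosome 13. These can arise in ring-bearing iPSCs from a stable donor, and they can vary between clones.

1. Send all three DNA samples for a copy-number array, such as 4 × 180K CGH + SNP.
2. Line up each profile with the donor's and with your 30 metaphases, checking the full length of chromosome 13.
3. Record mean copies per segment as C = 2 × 2^L, with L the calibrated log2 ratio against a two-copy reference. An L of −0.42 would mean about 1.5 copies, without telling you which cells carry the loss.
4. Use the SNP probes to look for isodisomy, where a second copy of the normal 13 has replaced the ring, and check for extra copies of 12 or 17.

Enter the 6 Mb deletion as planned wherever the harvest confirms it. If a clone departs from it, try using that clone's measured values first, and fall back on an earlier vial only once you have verified that too.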